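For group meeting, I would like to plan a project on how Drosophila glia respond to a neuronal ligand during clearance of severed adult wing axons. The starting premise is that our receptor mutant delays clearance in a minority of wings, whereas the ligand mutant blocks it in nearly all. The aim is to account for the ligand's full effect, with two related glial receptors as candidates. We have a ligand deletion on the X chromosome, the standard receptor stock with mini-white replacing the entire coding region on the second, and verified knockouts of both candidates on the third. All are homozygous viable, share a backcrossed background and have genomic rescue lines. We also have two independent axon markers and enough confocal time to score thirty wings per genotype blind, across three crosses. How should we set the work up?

We are inferring another receptor from the gap between two mutants, so that gap needs to be real. Residual receptor activity would be the simplest alternative, but replacing the entire coding region leaves no protein to make. Maternal product is hardly plausible in adults from a homozygous stock. The ligand deletion might remove something else, or mini-white might disturb a neighbour, but the shared background and genomic rescue lines give us the means to settle both.

Could we be mistaking persistent fluorescence for persistent axons? Two independent markers make that unlikely. Because the ligand is on the X, mixing sexes could complicate the crosses, but using males throughout gives us ligand nulls directly. Thirty wings scored blind across three crosses should distinguish a minority from nearly all, although subtle enhancement may escape us.

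The premise therefore looks sound, and the question becomes which combinations reveal the missing activity. Either candidate could look normal alone while the known receptor covers for it, so negative single mutants would eliminate nothing. Combining each with the second-chromosome null is straightforward. The triple needs a third-chromosome recombinant, which could be slow if the candidates lie close together, but the doubles can proceed meanwhile. Even a perfect match to the ligand mutant would support shared signalling without proving binding, since different defects can all block clearance.

We should go ahead with the stocks we have. We will compare controls, the ligand mutant, the three receptor singles and the two doubles carrying the known receptor null, using age-matched males at the same times after injury. If neither double reaches the ligand phenotype, we move to the triple. Whichever combination does reach it, we restore each missing receptor with its genomic line, alongside the ligand rescue. If even the triple falls clearly short, these three receptors do not account for the ligand's full effect.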